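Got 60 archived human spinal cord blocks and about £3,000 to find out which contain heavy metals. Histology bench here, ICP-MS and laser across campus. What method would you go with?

I'd use solution ICP-MS on a sample from every block, then laser ablation on the most interesting few. You have £50 a block, which usually covers multi-element analysis at internal rates but not mapping them all. Get a quote first, including digestion.

1. Check the fixation records. Mercuric fixatives such as Zenker's or B5 rule out mercury analysis. Confirm that your approval covers destructive sampling.
2. Cut an H&E and a few spare sections from each block, including 10 µm sections for ablation, and leave the spares unstained.
3. Pilot five or six blocks for about £300. Aim for 5 to 20 mg of dry tissue from thick scrolls or a trimmed piece, then dewax, dry and weigh it. Include wax-only blanks, blade and reagent blanks, and a certified reference tissue.
4. Have the facility digest the samples in closed vessels with trace-grade nitric acid, adding hydrochloric acid or gold to stabilise mercury. Ask for mercury, lead, cadmium, silver, bismuth and arsenic, plus anything else relevant. Allow about £1,500 for the remaining blocks.
5. Spend about £1,000 mapping the highest few and a couple of low ones. A 20 to 50 µm spot shows regional distribution, while about 10 µm over the anterior horn resolves motor neurons. Keep the remainder for repeats.

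If you mainly care about mercury, silver and bismuth, add autometallography on your own bench. Develop one section per block in silver lactate, hydroquinone and gum arabic for about 60 minutes at 26 °C in the dark, with a known positive. It costs a few hundred pounds and reveals scattered loaded neurons that a digest would dilute away or ablation could miss. However, don't use it to rule blocks out. It develops only reactive inorganic deposits, so a cord with no grains can still hold silver, mercury or bismuth in other forms. It also misses lead and cadmium, and can't identify the metal. If you can't spare tissue for digests, put that money into ablating unstained neighbours from both positives and negatives, and report unmapped negatives only as having no stainable deposits.

Either way, formalin storage and processing can remove or add metals, so compare blocks with similar histories and treat low results cautiously.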